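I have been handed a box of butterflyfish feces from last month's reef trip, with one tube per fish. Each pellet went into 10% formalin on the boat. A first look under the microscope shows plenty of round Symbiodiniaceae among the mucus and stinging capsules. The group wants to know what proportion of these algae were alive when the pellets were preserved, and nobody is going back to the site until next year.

Tubes like these arise when fieldworkers fix a mixture of living and dead cells for later counting. Everything is dead now, but Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue. Scoring intactness would probably overestimate viability, since dead cells can keep their shape. I will stain for five minutes at 0.16%, read golden-brown as alive at fixation and blue as already dead, and calculate brown/(brown + blue). The evidence is thin, so I will first confirm that healthy and heat-killed symbionts separate after matching fixation and storage.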